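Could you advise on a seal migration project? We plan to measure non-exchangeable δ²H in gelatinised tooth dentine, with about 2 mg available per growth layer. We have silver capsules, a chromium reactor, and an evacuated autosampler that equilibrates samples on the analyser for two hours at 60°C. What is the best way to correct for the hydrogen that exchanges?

Any ready-made correction would reach you from another material, and probably another technique. Values transplanted like that describe their source better than their destination. In bacteria, even the strength of a three-letter start signal, measured on one gene, can be severalfold wrong for the next.

The tempting value here is bone collagen's 17–25% exchangeable hydrogen, obtained mostly offline and perhaps raised by moisture re-adsorption. I suspect it would overcorrect your dentine, pushing results away from the equilibration water's value and distorting the inferred movements.

With your settings, bone collagen can show just 6% or so, below even half the traditional range. Findings elsewhere are mixed and dentine may differ, so check rather than adopting either number. Equilibrate two 0.3–0.4 mg aliquots per layer with waters about 1000‰ apart; 6% would separate them by about 60‰. Calculate f as their difference divided by α times the water difference, stating your fractionation factor α. Then use (δtotal − f × δexchangeable)/(1 − f), where δexchangeable = α(δwater + 1000) − 1000.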